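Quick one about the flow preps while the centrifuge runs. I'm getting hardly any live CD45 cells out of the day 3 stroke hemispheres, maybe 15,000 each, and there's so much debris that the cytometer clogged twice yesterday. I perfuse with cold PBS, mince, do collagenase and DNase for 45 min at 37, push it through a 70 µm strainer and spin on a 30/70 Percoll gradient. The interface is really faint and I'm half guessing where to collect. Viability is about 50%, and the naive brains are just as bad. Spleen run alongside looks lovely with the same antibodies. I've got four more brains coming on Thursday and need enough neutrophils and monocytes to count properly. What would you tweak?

I'd drop the 30/70 gradient and pellet the cells through a single 30% Percoll layer. With bad naive brains and a good spleen, the brain processing is the likely problem, and you are probably missing cells at that faint interface while collecting myelin.

Make isotonic stock from nine parts Percoll and one part 10x PBS, then dilute it to 30% with 1x PBS. Resuspend each hemisphere in about 10 ml and spin at 700 g for 20 minutes at room temperature with the brake off. Aspirate the myelin cap completely, then the liquid, and move the pellet to a clean tube so that myelin on the walls stays behind. Wash in at least 10 ml of buffer. Check your current recipe too, because omitting the 10x salts would itself kill cells.

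The next suspect is harsh digestion. Cut it to 20 to 30 minutes, with about 1 mg/ml collagenase D or IV and 0.1 mg/ml DNase I in buffer containing calcium and magnesium. Triturate gently with a wide tip, quench with cold buffer containing serum, and rinse the strainer well. Stain cold with Fc block and 2 mM EDTA, and filter again just before running.

Your 50% viability may also be partly debris taking up dye, so judge it within the CD45 gate. Add counting beads for absolute numbers, and use CD11b, Ly6G and Ly6C to separate neutrophils and monocytes from the CD45 intermediate microglia.

Before Thursday, split a spare naive brain and compare old and new methods, staining a little of each before Percoll. Good cells before but few afterwards implicates the separation, while cells already dead implicates digestion. Expect mostly microglia, typically tens of thousands or more per hemisphere, and very few neutrophils.

If viability stays poor, skip the enzymes and use a loose Dounce on ice, which works well for neutrophils and monocytes. If debris is what persists, repeat the 30% spin or use myelin removal beads.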